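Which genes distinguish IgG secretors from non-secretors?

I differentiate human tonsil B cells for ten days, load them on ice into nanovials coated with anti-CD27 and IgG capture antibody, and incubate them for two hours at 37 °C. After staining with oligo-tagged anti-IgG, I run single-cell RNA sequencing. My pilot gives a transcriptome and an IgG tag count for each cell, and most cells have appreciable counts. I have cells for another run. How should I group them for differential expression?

Best answer: Splitting the pilot by tag count would probably put non-secretors in your secretor group and merge moderate with strong producers, weakening the gene differences you want.

During loading, every nanovial shares liquid with concentrated plasma cells. These release some IgG even on ice, and once another cell's nanovial captures it, washing will not remove it. Two hours of warm capture can then saturate the brightest nanovials. See whether your IgM and IgA cells carry IgG counts, and spend the remaining cells on a run that intercepts stray IgG.

1. Clear dead cells on a density gradient, then wash and chill the rest.
2. To 250,000 cells in 50 µL, add 1.4 µg of anti-IgG in 5 µL, for about 25 µg/mL. This must happen before they touch the nanovials. Use unconjugated antibody, because a biotinylated one could bind the streptavidin.
3. Without washing, pipette the cells through a pellet of 350,000 nanovials for 30 seconds on ice.
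4. Add 1 mL of cold, biotin-free medium and leave on ice for an hour.
5. Rinse twice with 1 mL of cold buffer on a 20 µm strainer. Leftover blocker would steal real signal.
6. Flush the inverted strainer with 2 mL into a buffer-precoated tube, and spin at 300 × g for five minutes at 4 °C.
7. Rotate in warm, blocker-free medium at 10 rpm and 37 °C for just 30 minutes. Stain on ice, including surface IgM and IgA, and sequence.

The dose has not been widely tested, so first compare small blocked and unblocked aliquots by flow. Negatives should drop toward nanovials never exposed to cells, while the bright population persists.

For grouping, a workable cutoff is the 90th percentile of tag counts on IgM and IgA cells, remembering that 10% of those negatives pass it. Then compare expression above and below that cutoff among IgG-expressing cells, so that isotype does not drive your gene list.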